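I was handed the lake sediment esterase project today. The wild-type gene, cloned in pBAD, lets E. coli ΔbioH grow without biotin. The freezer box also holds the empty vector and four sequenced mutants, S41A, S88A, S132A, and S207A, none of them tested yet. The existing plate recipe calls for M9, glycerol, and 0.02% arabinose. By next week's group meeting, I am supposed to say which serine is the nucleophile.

I need to leave arabinose out of the deciding plates. That dose raises expression roughly fiftyfold, and a cell needs just a few hundred biotin molecules. With so much protein, even the nucleophile mutant might grow, and I would wrongly clear it.

My base will be M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids, and antibiotic. I'll streak all six strains on three versions: one with 0.1 U/mL avidin, one with that avidin plus 0.02% arabinose, and one with biotin alone for viability.

The uninduced plate counts if the wild type thrives and the vector fails. Should the wild type struggle, I'll find the smallest arabinose dose that supports it. Should all four mutants grow uninduced, I'll repress with glucose and recheck the wild type.

I'm looking for a mutant that fails uninduced. Rescue by arabinose would still fit loss of the nucleophile, although the evidence is too thin for me to count on rescue. Poor stability could look identical, so I'll purify the candidate and assay it beside the wild type from 3 to 100 nM.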